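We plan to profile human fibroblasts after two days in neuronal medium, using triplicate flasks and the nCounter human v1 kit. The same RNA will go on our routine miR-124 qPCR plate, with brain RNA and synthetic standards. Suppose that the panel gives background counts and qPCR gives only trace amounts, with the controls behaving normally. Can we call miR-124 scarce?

Reading absence from a panel can mislead, because a sequence that is captured poorly looks rare and inflates the other shares. That requires something abundant to be going undetected. In induced neurons, this kit can miss miR-124 while qRT-PCR indicates that it dominates. That is why expected miRNAs get qPCR, and missed ones are estimated from anchors measured on both platforms before shares are recomputed.

Your supposed result already includes an independent, working assay that finds very little miR-124. There is no large hidden pool to restore. So yes, report it as scarce, cite the qPCR, and analyse the count table as usual, without substituting anything.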